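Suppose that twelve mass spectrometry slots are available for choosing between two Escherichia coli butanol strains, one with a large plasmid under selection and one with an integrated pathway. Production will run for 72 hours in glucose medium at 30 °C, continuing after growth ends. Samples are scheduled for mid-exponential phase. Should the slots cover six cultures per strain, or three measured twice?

Both designs spend everything on one early moment of a long process. Replication sharpens the estimate for that moment, but cannot reveal differences that develop afterwards. Here most of the 72 hours would go unseen, and a strain whose enzymes dwindle could win with convincing error bars.

In gas-fed clostridia, initially similar strains can part company by stationary phase, with plasmid expression declining under selection for unknown reasons. Whether these E. coli strains do so needs checking.

The slots are therefore better spent on two strains, three cultures and two harvests. Use pilot curves to schedule one harvest in early exponential growth and the other as each strain reaches its plateau. Divide late pathway abundance by early, reading a ratio clearly below one as fading. If the allocation is cut to six slots, keep the early stationary triplicates.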